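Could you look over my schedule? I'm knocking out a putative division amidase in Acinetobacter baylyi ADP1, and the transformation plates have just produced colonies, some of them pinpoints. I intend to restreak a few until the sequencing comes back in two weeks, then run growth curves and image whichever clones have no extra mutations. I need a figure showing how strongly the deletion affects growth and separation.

Start measuring today. Amidase mutants can recover substantially within about five passages while sequencing finds nothing, so two weeks of restreaking could erase much of your phenotype. This rests on qualitative evidence from one species, so check it in ADP1.

1. Freeze several independent transformants now, including pinpoint and sticky ones. Count this plate in their passage history.
2. Record growth, texture and morphology immediately from plates, since broth may not support the sickest.
3. Passage mutants and parent at least five times, or more to match your working cultures, freezing intermediates. Compare early and late stocks together after minimal regrowth.
4. Use gentle light microscopy to measure all chains and clumps. Look for the longest chains vanishing, and assess each trait separately.
5. Sequence both stages and complement the deletion, though neither proves that severity held steady.

If the defect shrinks, show both states with passage numbers and base your claim on the earliest. If they match, later cultures will serve for those traits, though adaptation within the first colony remains possible.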